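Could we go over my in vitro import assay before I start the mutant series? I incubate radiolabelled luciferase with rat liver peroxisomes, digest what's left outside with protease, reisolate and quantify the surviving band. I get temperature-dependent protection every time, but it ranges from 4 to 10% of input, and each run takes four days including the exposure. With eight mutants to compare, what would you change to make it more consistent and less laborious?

I'd drop the radiolabel and measure protected luciferase by luminescence, which makes this a one-day assay with easy triplicates. Translate unlabelled protein, import and digest as usual, then stop the protease (2 mM PMSF for proteinase K). Spin through a sucrose cushion, lyse in luciferase lysis buffer and read against each protein's own input.

Your spread probably comes largely from peroxisome quality and pellet recovery. Test all eight mutants alongside wild type on the same fresh preparation, using one master mix with an ATP-regenerating system. Correct for recovery with pellet catalase activity, express import relative to wild type, and repeat on three preparations. Check catalase latency beforehand so you can reject leaky ones.

First, run a wild-type pilot at about 5, 15, 30 and 60 minutes and choose a time in the linear range, since a plateau hides partial defects. Include an ice control, luciferase lacking its PTS1, and protease plus Triton. That last sample should fall to background, otherwise surviving free enzyme will masquerade as import. Compare one run with your radioactive readout, since luminescence counts only folded enzyme.

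If the mutations cripple luciferase activity, keep the label and use a phosphor screen, which usually cuts exposure to overnight. The same normalisation will still tighten your comparisons.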